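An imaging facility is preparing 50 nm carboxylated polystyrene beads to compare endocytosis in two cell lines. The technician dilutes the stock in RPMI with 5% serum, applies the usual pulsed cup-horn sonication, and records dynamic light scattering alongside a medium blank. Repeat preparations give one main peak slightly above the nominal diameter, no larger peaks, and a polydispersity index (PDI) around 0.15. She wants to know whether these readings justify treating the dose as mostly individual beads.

Start from how the signal arises. For small particles of one material, a size class with number N and diameter d scatters in proportion to N × d⁶. The intensity ratio of clusters to singles is therefore roughly their number ratio multiplied by the sixth power of their diameter ratio. An object twice as wide scatters about 64 times as strongly, although loose clusters follow this only approximately.

It follows that even a modest fraction of sizeable clusters would shift or broaden the distribution. The working test is thus to look for one main peak near bead size and a PDI around 0.2 or lower.

The instrument sees the suspension after handling, so any clusters made by handling count too. This matters for aminated polystyrene, which sonication can aggregate in serum-containing medium, and which needs a vortex-only comparison before the medium is held responsible. The facility's beads are carboxylated, a surface that tolerates routine sonication, and their readings pass the test. The technician can keep her preparation and dose both lines, treating the beads as mostly single.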